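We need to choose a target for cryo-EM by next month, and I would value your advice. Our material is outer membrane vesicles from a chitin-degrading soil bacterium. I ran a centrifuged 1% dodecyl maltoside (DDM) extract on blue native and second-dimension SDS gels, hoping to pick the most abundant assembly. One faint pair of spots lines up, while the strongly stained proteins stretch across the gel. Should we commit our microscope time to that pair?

Ordinarily one would pick the clearest aligned spots, but that favours whatever happened to resolve. Your most abundant assembly could be hidden in the stretched material. Vesicle extracts may behave this way because they contain so much lipid, and repeating the centrifugation is unlikely to remove it.

First, prepare fresh extract and put some aside on ice. Combine 400 µl with 3.6 ml of cold native sample buffer containing 0.5% DDM, then concentrate to 400 µl using a 100 kDa regenerated cellulose filter. That cutoff holds large assemblies without much detergent buildup.

Next, determine the protein concentration, add Coomassie G-250 to about 0.125%, and immediately run both dimensions beside an equal load of the material you put aside. You need that control because the wash is supported only by qualitative observations and may not suit your organism. If streaks linger, try another wash with 0.1% DDM, watching for smaller assemblies that suggest breakage.

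Finally, rank the resolved complexes by abundance and identify their subunits before booking the microscope. Treat their gel masses as rough estimates.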